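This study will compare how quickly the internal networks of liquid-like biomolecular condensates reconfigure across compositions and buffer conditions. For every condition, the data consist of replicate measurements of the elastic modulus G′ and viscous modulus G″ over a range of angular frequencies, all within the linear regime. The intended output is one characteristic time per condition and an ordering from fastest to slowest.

The endpoint will be τ₁, the longer time from a simultaneous two-component fit of G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²]. We will not substitute the reciprocal of the crossover frequency. Even an unambiguous crossover can follow conformational motion when the fast-to-slow viscosity ratio exceeds approximately one quarter, understating the network time severalfold or more and scrambling the order. Conditions will be ordered only where the measurements span 1/τ₁ and the differences are larger than the uncertainty from bootstrapping replicates.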